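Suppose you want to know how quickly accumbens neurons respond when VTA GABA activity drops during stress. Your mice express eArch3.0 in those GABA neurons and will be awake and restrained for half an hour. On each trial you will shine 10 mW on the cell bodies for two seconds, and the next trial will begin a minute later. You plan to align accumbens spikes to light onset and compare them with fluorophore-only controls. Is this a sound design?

Keep eArch3.0 and average your trials as usual. You would worry if the light stayed on: in restrained mice at this power, its effect on accumbens oscillations wanes over a minute, whereas that of eNpHR3.0 lasts thirty. Labs disagree on that, so with sustained light you would check firing all the way through. But look at your timing. Although the restraint is long, each exposure takes two seconds, with nearly a minute of darkness afterward. Inhibition for seconds is a job eArch3.0 does well, so run the experiment as designed.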